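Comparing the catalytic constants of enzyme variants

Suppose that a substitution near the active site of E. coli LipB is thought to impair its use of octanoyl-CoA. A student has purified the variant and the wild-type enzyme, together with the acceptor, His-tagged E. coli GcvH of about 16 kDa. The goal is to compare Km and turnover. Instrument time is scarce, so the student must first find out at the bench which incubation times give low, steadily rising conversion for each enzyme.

Finding that window requires separating substrate from product, which ordinary 12% SDS-PAGE can do. A calculation from mass would dismiss it, since octanoylation adds less than 1%. Yet small acidic proteins bind SDS poorly and need not migrate according to size. Octanoyl-GcvH appears below apo-GcvH, with better separation than a 12% native gel provides. The mechanism remains unproven. A student who assumes that the heavier species lies on top will obtain a progress curve that runs backward.

Timed aliquots are quenched directly in SDS loading buffer to 1×. Electrophoresis conditions are adjusted until apo protein mixed with endpoint product gives a clean doublet, and apo and no-enzyme controls establish which band is which. Within each lane, with LipB excluded, product concentration equals total GcvH concentration × lower / (upper + lower). Plotting this against time reveals the early linear region.

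The shift is established only as a qualitative readout, so the densitometry needs calibration with known mixtures. For the constants themselves, aliquots taken within the chosen window are quenched in 0.1% trifluoroacetic acid and analyzed by C18 HPLC with an acetonitrile gradient. Peaks are integrated at 220 nm, with apo-GcvH eluting first.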